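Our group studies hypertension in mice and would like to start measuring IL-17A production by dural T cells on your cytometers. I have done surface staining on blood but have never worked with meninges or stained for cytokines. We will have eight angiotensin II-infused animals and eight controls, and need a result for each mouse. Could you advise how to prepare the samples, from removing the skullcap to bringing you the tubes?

I'd run each dura separately, piloting on two spare mice because IL-17A-positive cells may number only dozens.

After PBS perfusion, peel the dura from the skullcap in cold RPMI. Stimulate it whole, since dural cells may survive much better that way than if digested first (check viability in your pilot). Use complete RPMI for four hours at 37°C with 50 ng/mL PMA, 500 ng/mL ionomycin and 5 µg/mL brefeldin A. Then digest in 2.5 mg/mL collagenase D with 0.1 mg/mL DNase I for 30 minutes at 37°C, keeping brefeldin A present, strain at 70 µm and wash.

Apply fixable viability dye and Fc block, then stain CD45, CD3, CD4 and TCRγδ, since γδ cells are the main producers. Fix, permeabilize and stain IL-17A in permeabilization buffer.

Bring washed cells in 200 µL, cold and dark, with single stains, unstimulated cells and an IL-17A fluorescence-minus-one control (spleen saves dura). Balance groups across days, and we'll acquire each entire tube.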